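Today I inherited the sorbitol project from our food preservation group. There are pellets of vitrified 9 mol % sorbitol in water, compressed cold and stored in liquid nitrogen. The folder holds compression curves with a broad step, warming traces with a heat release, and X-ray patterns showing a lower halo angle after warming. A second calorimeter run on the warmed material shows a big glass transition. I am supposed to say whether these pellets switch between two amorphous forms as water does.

My first impulse is to say yes, but an ordinary compressed glass also expands and releases heat once it becomes mobile. The big glass transition tempts me to say no, yet the product of a true polyamorphic change can have one too. What I lack is the glass transition of the dense state.

I will pressure-anneal fresh pellets to uncover it, trying the LiCl recipe first: 175 K at 1.9 GPa, down to 0.15 GPa at 140 K, then a quench. I will heat just through the exotherm, stop short of crystallization, anneal for half an hour near 128 K, cool and scan again.

If the first scan has its own lower transition, I have evidence for two glasses. If both scans share one large step like concentrated sorbitol's, I will favor relaxation. Diffraction at 2 K intervals must agree, showing coexisting halos or steady drift respectively, though broad halos could hide coexistence.

Published findings are mixed and these temperatures may not transfer, so I need to check a series from water to concentrated sorbitol.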